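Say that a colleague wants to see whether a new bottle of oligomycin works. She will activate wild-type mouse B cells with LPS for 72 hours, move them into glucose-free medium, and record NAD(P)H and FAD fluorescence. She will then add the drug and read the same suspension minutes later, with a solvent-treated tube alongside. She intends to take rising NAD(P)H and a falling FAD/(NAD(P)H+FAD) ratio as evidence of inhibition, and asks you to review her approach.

Her interpretation is sound. The ratio can mislead when cells with a long-standing defect are compared with healthy ones. Activated B cells that cannot replicate mitochondrial DNA properly can show a higher ratio despite lower respiration, although labs disagree and anyone making that comparison should check its direction.

Her cells, however, are wild type, and she is comparing one suspension with itself a few minutes later. This is acute inhibition, for which the usual reading holds. Oligomycin blocks ATP synthase, electron transport slows, and NADH is oxidized more slowly. NAD(P)H fluorescence therefore rises and the ratio falls.

She can carry out the work as she intends:

1. Activate the cells with 10 µg/ml LPS for the planned 72 hours.
2. Wash them into glucose-free assay medium and hold them for 45–60 minutes at 37 °C in 5% CO2, so that they settle before the first reading.
3. Divide the suspension between the drug and solvent tubes, and run both at 20–22 °C.
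4. Record baselines using the 355 nm laser, with a 450/50 filter for NAD(P)H and a 560/40 filter for FAD.
5. Add oligomycin to 10 µM in one tube and an equal volume of solvent to the other. Mix, wait the same few minutes for each, and acquire again without changing the detector settings.
6. Take live-cell medians within the same scatter gate at both times. Divide the FAD median by the sum of the two medians, and subtract each tube's starting ratio from its final ratio.

The solvent tube already accounts for dilution, handling and time on the bench, so the design needs no additions. If NAD(P)H rises and the ratio drops in the treated tube relative to the solvent tube, she should conclude that the oligomycin is active and put the bottle into use.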